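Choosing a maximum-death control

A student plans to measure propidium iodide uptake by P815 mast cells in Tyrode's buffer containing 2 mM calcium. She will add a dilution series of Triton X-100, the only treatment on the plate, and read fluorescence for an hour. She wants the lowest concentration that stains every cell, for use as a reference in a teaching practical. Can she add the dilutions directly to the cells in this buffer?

A dose-response curve for cell death describes the agent together with the solution it acts in. Sometimes that solution matters greatly. Extracellular farnesyl pyrophosphate (FPP) needs calcium to kill this mast cell line, yet it can take several times more FPP in a calcium-containing physiological buffer than in plain saline with calcium supplied last. Calcium salt precipitation is one possible reason, and other differences between the buffers are another. Workers who are short of FPP therefore try ten minutes in calcium-free saline before adding 2 mM CaCl₂.

The student's only agent, however, is Triton X-100. This nonionic detergent dissolves membranes directly. It needs no calcium to act and forms no insoluble calcium salt, so there is no reaction for a late calcium addition to start.

She should suspend the cells in Tyrode's with propidium iodide, add the detergent series and include untreated wells for the baseline. She should then choose the lowest concentration on the fluorescence plateau, confirm complete staining under the microscope, and use direct addition in the practical.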